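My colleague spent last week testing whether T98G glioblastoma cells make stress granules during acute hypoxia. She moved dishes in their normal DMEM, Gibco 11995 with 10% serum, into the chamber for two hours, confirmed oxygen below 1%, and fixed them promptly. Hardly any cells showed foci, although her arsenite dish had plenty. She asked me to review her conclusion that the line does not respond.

Exposing cells in their growth medium is customary, but her DMEM includes 1 mM sodium pyruvate, which can hide a hypoxic granule response. Arsenite cannot exclude that possibility. I advised repeating the exposure an hour after rinsing the cells into high-glucose DMEM with glutamine and serum but without pyruvate. The effect is not established for every line, so she should include her original medium and dishes with 1 mM pyruvate put back, all with normoxic partners. Until then, her conclusion applies only to the medium she used.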